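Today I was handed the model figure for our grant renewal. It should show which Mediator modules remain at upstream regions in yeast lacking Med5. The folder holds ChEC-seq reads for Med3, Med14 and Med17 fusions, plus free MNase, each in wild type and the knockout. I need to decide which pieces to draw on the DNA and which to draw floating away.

Most people would divide by matched free MNase. But the knockout could raise that control's expression or cutting, even after depth scaling, and I would draw bound modules falling off. I'll check westerns and control tracks first. If either differs, I'll compare genotypes using log2(U/T) within each library, where U covers 500 bp upstream of each gene and T covers 500 bp centered on its transcription end site. Those accessible ends share the digestion, but must be unbound and not selectively altered. I'll score free MNase separately, expecting low, steady values.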